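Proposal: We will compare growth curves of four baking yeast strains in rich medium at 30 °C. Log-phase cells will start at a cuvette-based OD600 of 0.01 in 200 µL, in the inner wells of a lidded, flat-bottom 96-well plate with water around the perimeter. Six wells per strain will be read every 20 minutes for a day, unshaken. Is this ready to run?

Review: Evaporation is the customary objection, but a lid and a water border should be adequate for one day.

More relevant is that the instrument samples only part of a population that lies still. When founders are far apart, each builds its own heap, and the signal depends on which heaps fall in the beam. Yeast started at an OD600 of 0.0005 give disagreeing replicates for this reason, however well their founder numbers match.

That requires bare floor between colonies, though. Your inoculum is twenty times heavier, and 0.01 in 200 µL is the condition under which settled yeast form a continuous lawn in rich medium. The patch in the beam will therefore represent the well. Run the plate as proposed, with the same density, volume and six replicates, and leave the shaking off.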